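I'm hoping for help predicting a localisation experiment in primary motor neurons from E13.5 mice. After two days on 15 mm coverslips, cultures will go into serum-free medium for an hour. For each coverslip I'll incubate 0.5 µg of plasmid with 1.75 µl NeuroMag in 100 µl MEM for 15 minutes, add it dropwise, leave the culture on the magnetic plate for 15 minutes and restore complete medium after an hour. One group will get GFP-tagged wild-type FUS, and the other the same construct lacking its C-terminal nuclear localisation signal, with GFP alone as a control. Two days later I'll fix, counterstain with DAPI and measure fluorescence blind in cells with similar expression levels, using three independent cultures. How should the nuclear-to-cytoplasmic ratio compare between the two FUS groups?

From the neuron's side, the roughest stretch is transfection day. It spends about two hours without serum, takes up magnetic particles and cools briefly if the magnet is outside the incubator. That could cost you some cells, and certain stresses can move wild-type FUS into the cytoplasm. However, complete medium then returns for two days, and nearly all the tagged protein is made during that recovery. Transient stress would have to leave import badly impaired in the survivors to erase the difference, which is unlikely in neurons with intact neurites and normal nuclei.

Each new wild-type molecule presents its C-terminal PY signal to transportin-1 and is imported on a timescale of minutes, so it needs no cell division to reach the nucleus. The truncated protein lacks that main route, and at roughly 80 kDa with GFP it diffuses through nuclear pores only slowly. Its RGG regions still allow some import, and nuclear RNA can retain it, so I wouldn't expect empty nuclei. Two days is ample for the distributions to separate.

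The other concern is that heavy overexpression can push wild-type FUS into the cytoplasm or cause aggregation and death. That mainly affects the brightest cells, and comparing similar, moderate expression levels deals with it. Match on whole-cell signal, since nuclear brightness depends on the localisation you are measuring.

You should see a clearly higher nuclear-to-cytoplasmic ratio for wild-type FUS than for the deletion. Wild type should be predominantly nuclear, with a ratio of roughly five or more, while the mutant should spread through the soma and into neurites, with a ratio of roughly one or below and possibly some cytoplasmic granules. GFP alone should fill both compartments fairly evenly.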